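Adhesion that suffices while you set up can fail once force arrives. An aphid holds its leaf perfectly well while feeding. Pour liquid nitrogen straight onto it to preserve the feeding site, though, and you tend to wash it away, pulling out the mouthparts you wanted to locate.

Similarly, fly embryo tissue tacked to its surrounding membrane with a laser focused slightly too deep stays still at first. Later it tugs free, probably because the weld is weak, and movement that you believed was blocked resumes.

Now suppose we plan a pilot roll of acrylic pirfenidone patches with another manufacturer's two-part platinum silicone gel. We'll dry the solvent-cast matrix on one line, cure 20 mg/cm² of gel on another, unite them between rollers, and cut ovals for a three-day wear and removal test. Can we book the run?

Nothing in that process challenges the join that the rollers make. The gel is our aphid or tacked tissue, and removal is the stream or tug. Laminated Liveo MG 7-9850 can stay behind on skin, probably for want of wetting the acrylic. We should suspect this gel too, and it could cost us the roll.

We can't shield a patch from removal, so, like the embryologist, we improve the bond. At the bench, coat uncured gel directly onto matrix dried below 1% solvent. Keep the planned thickness, avoiding the chancy 10 mg/cm², and try 100 °C for 10 minutes. Peel these alongside laminates, and book direct coating once it gives a full cure and no transfer.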